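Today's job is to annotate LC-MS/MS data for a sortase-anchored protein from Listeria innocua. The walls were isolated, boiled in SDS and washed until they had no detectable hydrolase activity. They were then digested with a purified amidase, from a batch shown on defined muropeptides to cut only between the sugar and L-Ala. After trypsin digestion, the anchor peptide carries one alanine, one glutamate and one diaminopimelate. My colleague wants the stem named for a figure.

These walls had no active hydrolases, and the amidase's cut was established directly. I would suspect a missing L-Ala if intact cells had been digested or the enzyme's specificity were merely presumed, as with CD27L on whole C. difficile. A lone alanine could then be the C-terminal one.

Nothing in this digestion should remove position 1, so the ordinary reading holds. I will label the stem as the tripeptide beginning with L-Ala, annotate its fragments as usual, including the expected 71.037 and 200.080 Da losses, and note that stereochemistry follows known wall chemistry.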